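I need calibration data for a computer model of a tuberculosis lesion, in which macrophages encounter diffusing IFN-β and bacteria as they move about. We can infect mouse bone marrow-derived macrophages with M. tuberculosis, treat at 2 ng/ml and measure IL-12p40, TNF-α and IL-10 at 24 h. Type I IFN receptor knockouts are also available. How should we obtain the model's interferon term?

Your simulated cells will meet two cues at all sorts of intervals. Where a cell's response depends on its history, a coefficient measured at one interval can have the wrong sign at another.

If you calibrated by adding interferon and bacteria together, every exposed cell in the model would make less IL-12p40. You would underestimate output from cells that meet interferon hours before infection. Routing the effect through IL-10 wouldn't help, as it increases in both cases.

The term needs to depend on lead time. IFN-β given within about two hours before infection suppresses IL-12p40 and TNF-α, but given 8–12 h before, it boosts them. Priming is a plausible, unproven reason, so fit the curve empirically. Use leads of 12, 8, 4, 2 and 0 h, with one infection time, one harvest and a consistent washout policy. Express each cytokine relative to matched infected wells without IFN-β, and locate the crossover from independent repeats, treating the fit as specific to this dose in culture.

Fit endogenous interferon separately, using the knockouts. Without added IFN-γ, they make less IL-12p40 and TNF-α than wild-type cells, so you can't represent receptor loss by simply inverting the suppression term.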